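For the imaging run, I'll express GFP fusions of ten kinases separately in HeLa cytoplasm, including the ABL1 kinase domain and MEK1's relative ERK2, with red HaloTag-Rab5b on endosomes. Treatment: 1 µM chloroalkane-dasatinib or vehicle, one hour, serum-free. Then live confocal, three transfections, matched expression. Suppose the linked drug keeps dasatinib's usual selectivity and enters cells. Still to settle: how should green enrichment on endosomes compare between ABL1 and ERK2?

Recruitment requires the chloroalkane to react with HaloTag on endosomes while the dasatinib end holds a kinase. Dasatinib binds the ABL1 kinase domain at roughly nanomolar concentrations or below, whereas ERK2 is not a meaningful target at this dose. Any binding to MEK1 would not imply binding to ERK2, since sharing a pathway does not mean sharing drug sensitivity.

One risk is that excess free conjugate occupies ABL1 and competes with the tethered drug. To erase recruitment, free intracellular conjugate would have to greatly outnumber the anchored sites. Overexpressed HaloTag can plausibly reach micromolar levels and captures the compound covalently, so reduced contrast is more likely than complete loss. A brief washout would help if the signal were weak.

ERK2 can also associate with endosomes through signalling scaffolds. That pool should be small beside the diffuse overexpressed protein, particularly without serum, and it would also appear with vehicle.

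ABL1 should therefore show clear, conjugate-dependent green enrichment on red Rab5b endosomes. ERK2 should remain largely diffuse, possibly with some nuclear signal, and its endosome-to-cytoplasm intensity ratio should stay near its vehicle value.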